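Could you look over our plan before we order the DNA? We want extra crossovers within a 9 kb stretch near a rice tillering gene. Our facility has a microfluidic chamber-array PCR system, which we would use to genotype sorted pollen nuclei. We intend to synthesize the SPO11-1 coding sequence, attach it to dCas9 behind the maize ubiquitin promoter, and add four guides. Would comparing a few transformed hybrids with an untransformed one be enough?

Over such short intervals, pollen typing can produce as many false recombinants as real ones, and you should assume your chambers are susceptible too. Before measuring anything, though, change the insert, because an intronless fusion is unlikely to give you an effect to measure.

1. Order genomic SPO11-1 with all its introns. Under your promoter, the coding sequence alone should not be expected even to restore mutant fertility.

2. Introduce the fusion into callus from the seeds of a spo11-1 heterozygote. Homozygous mutant regenerants should set seed while their dCas9-only counterparts stay sterile. Check that the protein is intact in anthers.

3. Generate many hybrid events, since perhaps only one in a hundred will combine full-length protein, good guide accumulation and ChIP-qPCR binding.

4. Run transformed, untransformed and combined parental pollen side by side. Divide recombinants by genotyped nuclei, then compute (transformed − parental)/(untransformed − parental). Give the uncorrected ratio as well, and carry through all three counting errors, because the denominator will be small.

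5. Repeat with offspring heterozygous across the stretch. Experience elsewhere is mixed, and your locus may not respond.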